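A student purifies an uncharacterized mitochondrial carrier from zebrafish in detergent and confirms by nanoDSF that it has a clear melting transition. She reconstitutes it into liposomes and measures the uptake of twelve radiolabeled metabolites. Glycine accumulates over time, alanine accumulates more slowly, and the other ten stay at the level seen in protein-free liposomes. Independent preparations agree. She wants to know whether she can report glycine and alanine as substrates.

**1. How do these signals arise?**

Labeled molecules cross the membrane and remain inside the vesicles when the external label is removed. Protein-free liposomes show how much is due to leakage and sticking to lipid. Accumulation over time above that background reflects transport by the carrier.

**2. When would glycine and alanine be doubtful hits?**

They would be doubtful if the evidence were a small rise in melting temperature. At only 10 mM, both can stabilize detergent-purified mitochondrial carriers by roughly 0.5–1°C, regardless of what those carriers transport. Such shifts need checking on carriers with known, unrelated substrates, even when they repeat well and every other compound is negative.

**3. Does that concern change her report?**

It does not. She used nanoDSF only to check folding, and her hits came from uptake measurements, so her conclusion does not depend on stabilization. Some carriers do transport these amino acids. She should report both as substrates under her assay conditions and go on as usual to measure initial rates over a range of concentrations.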